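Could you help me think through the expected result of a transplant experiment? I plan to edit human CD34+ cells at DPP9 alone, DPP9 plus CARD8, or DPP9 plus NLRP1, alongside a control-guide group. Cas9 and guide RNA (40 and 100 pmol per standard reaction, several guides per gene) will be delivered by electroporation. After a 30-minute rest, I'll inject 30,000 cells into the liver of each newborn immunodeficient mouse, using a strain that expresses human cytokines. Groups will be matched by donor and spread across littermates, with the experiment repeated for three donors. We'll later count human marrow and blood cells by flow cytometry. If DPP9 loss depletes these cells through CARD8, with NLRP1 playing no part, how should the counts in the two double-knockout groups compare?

DPP9 restrains both CARD8 and NLRP1. Under the stated mechanism, losing it releases CARD8, activates caspase-1 and kills cells by pyroptosis. Removing CARD8 should interrupt this sequence, while removing NLRP1 should leave it intact. Mice lack CARD8, but that is no obstacle, because the sensor and its downstream machinery are inside the transplanted human cells.

One concern is that multiplex editing is easiest in robust cell lines, whereas primary CD34+ cells respond to DNA breaks with p53 activation and reduced engraftment. Extra cuts could lower the yield, and sharing Cas9 among more guides could weaken DPP9 editing and imitate rescue. However, both double knockouts carry a comparable burden. To create a large difference between them, the CARD8 guides would have to impair DPP9 editing far more than the NLRP1 guides do, or the NLRP1 guides would have to be far more toxic. Neither is likely with functioning guides, and Cas9 ribonucleoprotein generally edits these cells efficiently at more than one locus. Genotyping a cultured aliquot and the recovered grafts would confirm this.

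A second concern is timing. After a 30-minute rest, editing is unfinished and existing CARD8 protein remains. Editing continues after injection, however, and existing DPP9 protein must also decay before CARD8 is released. Some early loss is possible, as is loss of cells that retain a functional CARD8 allele. These effects could make rescue incomplete, but surviving double-knockout progenitors can still repopulate the marrow.

The DPP9 plus CARD8 group should therefore have substantially more human marrow and blood cells than the DPP9 plus NLRP1 group. Its counts should approach those of the control-guide group, perhaps falling somewhat short. The DPP9 plus NLRP1 group should remain depleted, much like DPP9 alone, with its remaining cells enriched for those that escaped DPP9 disruption.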